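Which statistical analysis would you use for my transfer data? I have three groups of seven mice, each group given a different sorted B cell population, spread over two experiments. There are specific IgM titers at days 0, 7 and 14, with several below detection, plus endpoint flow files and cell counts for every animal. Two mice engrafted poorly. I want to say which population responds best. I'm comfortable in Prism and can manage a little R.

I'd fit a mixed model to log titers, allowing for values below detection.

1. Include group, day, their interaction and experiment as fixed effects, with mouse as a random effect. In R, brms handles censored values.
2. For a simpler analysis, choose one primary day and run a Tobit regression with survreg, including group and experiment. Report fold differences with confidence intervals and Holm-adjusted comparisons.
3. In Prism, Kruskal-Wallis with Dunn's test on that day is a reasonable fallback, with undetectable values tied lowest, though it ignores experiment.

Keep both poorly engrafted mice unless you had a preset exclusion rule, and show results without them too. Before naming a winner, check in your flow files that the recovered cells still match the sorted phenotype, and plot titer against donor cell number, since better engraftment can mimic better responsiveness. If you transferred B1a and B1b cells into lymphocyte-deficient hosts, B1a recipients can end up with both, hiding a difference. This doesn't always happen, so count each subset per mouse and plot titer against each count.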